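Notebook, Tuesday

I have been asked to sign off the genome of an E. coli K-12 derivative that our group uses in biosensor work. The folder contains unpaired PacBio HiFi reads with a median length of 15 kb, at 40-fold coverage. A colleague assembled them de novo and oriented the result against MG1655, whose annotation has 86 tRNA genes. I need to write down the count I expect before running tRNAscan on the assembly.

Do I need to lower the target? With unpaired reads of a few hundred bases, I would expect only about half the genes at any depth, because tandem arrays and rRNA operons break contigs and tend to drop out whole. These reads are 15 kb, however, and comfortably span both the arrays and the roughly 5 kb operons. That cause of loss is absent.

I will expect about 86, as usual. I will run the same tRNAscan settings on the assembly and MG1655, compare the lists and investigate any missing genes.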